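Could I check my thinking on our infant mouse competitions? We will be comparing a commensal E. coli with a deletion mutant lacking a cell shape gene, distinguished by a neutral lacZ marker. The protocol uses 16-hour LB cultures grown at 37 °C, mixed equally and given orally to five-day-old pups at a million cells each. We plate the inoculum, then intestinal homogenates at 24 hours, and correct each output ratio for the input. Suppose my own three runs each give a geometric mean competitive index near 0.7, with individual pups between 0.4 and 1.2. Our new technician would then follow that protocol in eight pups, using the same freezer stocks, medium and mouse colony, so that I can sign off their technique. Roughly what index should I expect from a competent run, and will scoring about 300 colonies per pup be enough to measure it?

Your three runs are a good guide, provided the technician's bacteria reach the pups in the same state as yours. The effect of a shape gene can depend on growth phase, so an inoculum harvested at a different stage might compete differently. But you have fixed the medium, temperature and 16-hour growth period, which puts both of you well into stationary phase. The stocks, pup age and mouse colony also match. Any consistent difference in plating efficiency is already part of your 0.7, and the input correction handles an imperfect mix. I see no reason for the true value to move.

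How much will the measured value wander? At an index of 0.7 from an equal mixture, 300 colonies split into about 124 mutant and 176 wild type, giving a counting error of about 12% on the ratio. Your range of 0.4 to 1.2 suggests a standard deviation near 0.3 in natural log units, and that already includes counting error. Most of the scatter therefore comes from the pups, and doubling the colonies would reduce it by only about 4%.

Averaging eight pups brings the standard error to roughly 11%. The inoculum count adds an error shared by every pup, about 12% if you also score 300 colonies there, making about 16% altogether. A competent run should then usually give a geometric mean between about 0.5 and 0.95. Litter and day could widen that somewhat, although the agreement among your own runs suggests they contribute little. One or two pups above 1 would be unremarkable, and with so mild a defect, a good run might not differ significantly from 1, so that would be an unfair test of technique.

Expect about 0.7, and go ahead with eight pups and 300 colonies each. I am fairly confident of that centre and less so of the exact limits, since I estimated the spread from a range. I would sign off a mean within roughly those limits, with scatter resembling yours.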